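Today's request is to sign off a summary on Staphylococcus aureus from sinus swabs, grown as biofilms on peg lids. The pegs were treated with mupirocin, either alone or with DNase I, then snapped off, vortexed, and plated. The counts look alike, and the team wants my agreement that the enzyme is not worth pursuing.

I cannot agree yet. DNase may break up clusters that vortexing spares, giving more colonies per surviving cell and disguising extra killing. I will ask for enzyme-only and vehicle pegs, since a rise with enzyme alone would suggest dispersal. Whatever that shows, I will examine the plated suspensions. If clumping differs, we will wash out the drug, disperse every group to matching particle sizes without harming viability, and recount. Only equal counts at equal dispersion would justify writing "no detectable extra killing." So far, I cannot claim a benefit either.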